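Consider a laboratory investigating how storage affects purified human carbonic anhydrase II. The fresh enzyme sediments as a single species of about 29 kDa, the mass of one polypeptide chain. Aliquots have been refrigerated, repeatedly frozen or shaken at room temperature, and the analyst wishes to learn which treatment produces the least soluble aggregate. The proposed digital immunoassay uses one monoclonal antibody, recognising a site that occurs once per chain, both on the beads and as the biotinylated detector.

Use the same-antibody sandwich as proposed. Measure fresh enzyme, buffer blanks and a deliberately aggregated positive control beside the stored aliquots. Bring all samples to equal protein concentration, run replicates at dilutions within the assay's range, and compare each treatment with the fresh material.

This format becomes unreliable when the healthy protein already contains several identical subunits. Plasma p53 is an example, since its native dimers and tetramers repeat the epitope and probably cause the high readings of control samples. Such a target calls for testing a detector against a site revealed by unfolding, with the final pair selected on real cases and controls.

The sedimentation result removes that concern here. The native enzyme is a single chain, and capture occupies its sole epitope. Only chains that have associated can also retain the detector, so a conformation-specific antibody is unnecessary.

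The preferred storage condition is the one whose signal stays nearest that of fresh enzyme without loss of protein to precipitation. As usual, the readings are relative, because response varies with aggregate size and epitope accessibility.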